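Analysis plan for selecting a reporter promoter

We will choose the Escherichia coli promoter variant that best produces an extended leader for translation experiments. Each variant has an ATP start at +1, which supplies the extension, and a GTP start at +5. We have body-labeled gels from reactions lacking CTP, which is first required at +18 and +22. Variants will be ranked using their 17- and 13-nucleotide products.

These bands form when polymerase stalls for lack of CTP, but some chains continue to the next stop. Downstream starts can thus yield 17-mers, and uncorrected rankings could reward leakiness.

For each variant, we will measure r, the long-to-short ratio with γ-32P GTP, under matched conditions without phosphatase, alongside inactive enzyme. From body labeling, L is the long signal and S is the short signal per labeled phosphate. Upstream RNA is U = (L − rSn)/m, where n and m count labeled phosphates in read-through and upstream products. Assuming similar turnover and negligible further leakage, we will rank by U/[U + S(1 + r)].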